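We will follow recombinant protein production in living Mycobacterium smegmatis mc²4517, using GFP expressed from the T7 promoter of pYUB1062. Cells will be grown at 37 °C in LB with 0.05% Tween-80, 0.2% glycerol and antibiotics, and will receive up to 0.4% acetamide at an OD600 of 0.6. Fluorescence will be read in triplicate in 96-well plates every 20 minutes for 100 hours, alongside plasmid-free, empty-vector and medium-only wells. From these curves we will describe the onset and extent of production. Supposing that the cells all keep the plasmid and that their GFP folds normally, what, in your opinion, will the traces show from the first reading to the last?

I expect the GFP wells to be brighter than the controls from the earliest readings, then to rise as the cultures grow and level off in stationary phase, probably within a few days. Acetamide may steepen the rise, but you are unlikely to see a clean switch from off to on.

The reason is how this strain controls expression. Its T7 RNA polymerase is driven by the acetamidase promoter, which has appreciable activity without inducer. A little leak would be unimportant for a weakly transcribed, short-lived product. Here, however, even a small amount of polymerase transcribes the plasmid vigorously, and GFP is stable. By an OD600 of 0.6, the cells will have been making it for several generations. That stability also means that a late plateau can persist after synthesis has stopped.

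Your plasmid-free, empty-vector and medium-only wells will show background from the cells and LB. None contains the GFP gene, so none can distinguish basal from induced production. Uninduced expression could account for a substantial share of the signal, although its size has to be measured.

Make sure that the dose series includes the GFP strain with no acetamide, split from the same culture. Take readings before addition, and record OD600 throughout, since acetamide is also a nutrient. Define induction by when, and how far, fluorescence per OD rises above that uninduced trace.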